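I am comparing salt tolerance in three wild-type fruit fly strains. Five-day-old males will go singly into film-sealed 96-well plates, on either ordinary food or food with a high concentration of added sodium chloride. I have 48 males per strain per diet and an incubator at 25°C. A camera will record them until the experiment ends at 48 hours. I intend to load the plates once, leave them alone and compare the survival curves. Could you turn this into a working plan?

Loading once is fine. Sealed wells become a concern in assays lasting weeks, when water from the food builds up as droplets that appear to kill some strains more readily than others. Those assays call for new plates every 2–3 days, and larger wells are no remedy. Your entire experiment ends within one such interval, so the flies will never occupy an old plate. Proceed as you intended.

1. Prepare both diets from one batch of base food, so that salt is the only difference. Dispense about 170 µL per well, then let it cool and lose its surface moisture before applying the film.

2. Use three plates, each with 16 flies from each of the six strain and diet combinations. Randomize positions so that no group is tied to a plate or an edge.

3. Make a cross-shaped slit over each well and load the flies by aspirator. Record loading times, and decide beforehand to exclude any fly visibly injured during handling.

4. Keep temperature and lighting uniform, and leave the plates undisturbed for the 48 hours. A transfer would add handling and interrupt both feeding and recording.

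5. Apply one definition of death throughout, such as the last movement with no later recovery. At the end, tap the plates to confirm that motionless flies are dead. Enter survivors as censored at 48 hours.

6. Look at the ordinary-food controls, as you would in any stress test. Nearly all should still be alive.

7. Plot Kaplan–Meier curves for each group. Compare the strains on salt with a log-rank test stratified by plate, and correct any pairwise tests for multiple comparisons. Report survival at 48 hours with confidence intervals.

8. Repeat with an independently reared cohort.

With healthy controls, you can read a reproducible separation of the curves as a difference in how well the strains survive on salty food.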